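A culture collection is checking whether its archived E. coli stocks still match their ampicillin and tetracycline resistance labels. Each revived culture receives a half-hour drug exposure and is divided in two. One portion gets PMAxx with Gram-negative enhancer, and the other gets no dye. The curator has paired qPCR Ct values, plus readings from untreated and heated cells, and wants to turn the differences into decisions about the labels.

If a fraction f of templates remains amplifiable, ideal doubling gives ΔCt = Ct(dye) − Ct(no dye) = −log₂f. Dye entry determines f, so ΔCt measures permeability.

Ampicillin plus enhancer can make f tiny despite resistance. Untreated and heated controls lack ampicillin and cannot reveal this interaction. Conversely, tetracycline without enhancer can leave f near one despite susceptibility.

Therefore, for each drug, measure exposed resistant and susceptible references with and without enhancer. Select the condition giving live-like resistant ΔCt and larger susceptible ΔCt. Limited evidence favors enhancer for tetracycline only, so confirm by broth microdilution before relabeling.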